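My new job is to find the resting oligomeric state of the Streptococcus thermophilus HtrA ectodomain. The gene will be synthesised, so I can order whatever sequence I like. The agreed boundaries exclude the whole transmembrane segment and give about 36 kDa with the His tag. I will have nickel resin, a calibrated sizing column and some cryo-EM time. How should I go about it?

Clumping through the membrane anchor would be the obvious hazard, but these boundaries leave it out. The free choice of sequence needs more thought. By habit I would order a dead protease, which means measuring something modified for my convenience and trusting that only the inconvenient property has changed. Proteins don't always divide up so neatly.

For HtrA, replacing the catalytic serine with alanine can give mainly hexamer where the natural sequence gives monomer. That rests on a single enzyme, but if mine does likewise I could solve a handsome structure and wrongly call it the resting state. Cryo-EM would largely miss monomers this small. Could I refold away any trapped peptides? The cause isn't known, and the alanine would still be there.

So the assignment has to come from wild type, with a matched mutant only for comparison. The Gram-positive ectodomains tried so far can be purified active. I'll purify natively, keep every peak, and check length by SDS-PAGE and activity on β-casein (10 µM each, 37°C). Then I'll size substrate-free protein at 10, 50 and 200 µM. Those relatives are monomers, so I won't hold out for a trimer, and a peak near 1.2 times the sequence mass will be consistent with one flexible chain.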